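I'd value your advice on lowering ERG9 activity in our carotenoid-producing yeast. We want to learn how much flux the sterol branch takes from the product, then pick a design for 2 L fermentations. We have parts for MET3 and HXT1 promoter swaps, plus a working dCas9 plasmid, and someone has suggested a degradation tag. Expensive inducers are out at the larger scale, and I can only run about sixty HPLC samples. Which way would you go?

I'd use MET3 to measure the trade-off and build HXT1 alongside it as the likely fermentation strain. Methionine lets you vary repression in one strain, but cells consume it, so control drifts in long runs. HXT1 turns down as glucose falls, which suits a batch growth phase followed by a glucose-limited feed, with nothing to add.

Make both swaps at the native ERG9 locus. Check that the parent makes its own methionine, because a met15 background such as BY4741 compromises the titration. In that case, use dCas9 with three or four promoter guides of differing strength. Otherwise, I'd leave it out because of plasmid burden and loss. Save the degron for adding to HXT1 if repression proves too weak.

Spend 21 samples on triplicate 72-hour flasks in defined medium: MET3 at 0, 0.1, 0.5 and 2 mM methionine, the parent at 0 and 2 mM, and HXT1. Top up methionine daily. Use another 12 for sterol runs on the parent and three informative conditions (including MET3 at 0 mM), 18 for duplicate fermentations of the parent and your best two designs at three time points, and the last nine for standards and repeats. Screen clones and doses beforehand by the absorbance of acetone extracts, which costs no HPLC runs.

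Calculate changes against the parent. The swap alone may shift flux even if growth is normal, so using MET3 at 0 mM as the baseline could understate what the sterol branch takes. If those two differ, integrate ERG9 with its own promoter and terminator into the MET3 strain and check by absorbance that carotenoid returns to the parental level.

Record dry weight, and compare ergosterol plus squalene with carotenoid on a molar basis. Each uses two FPP per molecule, assuming a C40 product, so you can estimate how much of the lost sterol becomes product. Saponify the sterol samples to include esters. If sterols fall without a carotenoid gain, FPP is probably escaping as farnesol, and more GGPP synthase is the next step. If phytoene accumulates, look to the desaturase.

Choose on titre and productivity, since a sick strain can look excellent per gram. Take HXT1 into the fermenter even if its flask result is modest, because flasks mimic a glucose-limited feed poorly.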